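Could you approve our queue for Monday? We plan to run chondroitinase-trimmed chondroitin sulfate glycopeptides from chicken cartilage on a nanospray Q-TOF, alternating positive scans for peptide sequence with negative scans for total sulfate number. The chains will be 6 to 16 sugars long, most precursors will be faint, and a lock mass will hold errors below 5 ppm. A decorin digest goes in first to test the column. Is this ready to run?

People usually ask about mass drift on a Q-TOF, but your lock mass covers that.

I would question the alternation, which pays throughout the run to protect a delicate group before you know where it gets lost. Such groups can fall off wholesale under deliberate collisions yet largely survive a mild ion source, probably because the source excites them far less. A safeguard chosen from their behaviour in fragmentation may then be unnecessary for an intact mass.

Your negative scans are that safeguard. They take time from faint precursors and contribute little sequence, so you risk a shorter list of glycopeptides for no better count.

With gentle nanospray, positive precursors of this size appear to keep most of their sulfates, and one positive run can give both the peptide, from fragments, and the sulfate total, from the intact mass. That rests on one instrument setup, and your ion optics may be harsher, so test it before starting the queue. Run the decorin in positive mode alone, with mild source and transfer settings. If the approach carries over, its precursors should show about one sulfate per GalNAc near the linker, without strong companions 79.9568 Da lighter that exactly share their elution profiles. If loss looks substantial, soften the settings and repeat. Once it passes, delete the negative scans and count from the positive precursors.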